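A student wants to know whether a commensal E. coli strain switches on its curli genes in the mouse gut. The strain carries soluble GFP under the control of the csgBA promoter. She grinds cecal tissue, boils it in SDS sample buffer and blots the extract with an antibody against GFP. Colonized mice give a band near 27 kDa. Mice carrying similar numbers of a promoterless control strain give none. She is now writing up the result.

Question 1. When can sample preparation hide a positive result in a curli experiment on gut tissue?

Answer. The risk arises when the blot targets CsgA assembled into fibers. In tissue, these can survive one formic acid treatment and remain in the well, leaving no monomer band. The remedy is three rounds of 90% formic acid, freezing and lyophilization, with the wells included in the transfer.

Question 2. Does the student need to repeat her extraction that way?

Answer. She does not, because her antibody detects soluble GFP. The reporter shares a promoter with the curli subunits but is not built into the amyloid. Boiling in SDS releases and denatures it, so her ordinary preparation was the right one.

Question 3. What should she report?

Answer. She should report that the csgBA reporter is expressed in the cecum, since the band has the expected size and the promoterless control lacks it. This answers her question about gene activity. Whether the bacteria also assemble fibers is a separate question that this blot does not address.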